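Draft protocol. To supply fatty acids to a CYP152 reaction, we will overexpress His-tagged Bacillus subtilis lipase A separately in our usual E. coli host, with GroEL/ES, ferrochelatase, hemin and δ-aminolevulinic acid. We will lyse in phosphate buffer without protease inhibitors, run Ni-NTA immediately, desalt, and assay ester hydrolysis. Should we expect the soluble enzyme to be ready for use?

Comments. Serine protease inhibitors can inactivate lipases, but this buffer contains none.

Going straight from heavy expression to a column can be costly when a protein needs a cofactor that the cells haven't fully installed. The CYP152 itself can be about half apoprotein from such cultures, and benefits from 16 hours with hemin in the lysate.

That problem requires a cofactor site to be left vacant. This lipase catalyzes hydrolysis with its own serine, histidine and aspartate side chains, and uses no heme. The heme supplements are irrelevant to it, so expect the folded enzyme to be active as purified, and proceed as drafted.

1. Clarify the lysate and load it onto Ni-NTA that day.
2. Wash, elute and desalt.
3. Measure ester hydrolysis, and dose the lipase into the reaction by activity.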